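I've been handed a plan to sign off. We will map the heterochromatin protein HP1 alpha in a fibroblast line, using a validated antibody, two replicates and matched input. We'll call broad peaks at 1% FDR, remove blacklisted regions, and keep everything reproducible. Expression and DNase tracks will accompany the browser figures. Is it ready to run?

I pause at accepting calls without asking whether they lie where the protein ought to be. With an ordinary activator, many significant peaks can fall outside open chromatin and largely fail validation, for reasons unknown. There I would use the DNase track to decide what stays.

That argument requires a protein that occupies accessible DNA, though. HP1 alpha belongs in compact chromatin, so a peak with no DNase signal is just what I expect. Demanding overlap would throw away the domains we want to map.

The plan is ready. I'll keep the reproducible peaks as written and leave the DNase track as annotation.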